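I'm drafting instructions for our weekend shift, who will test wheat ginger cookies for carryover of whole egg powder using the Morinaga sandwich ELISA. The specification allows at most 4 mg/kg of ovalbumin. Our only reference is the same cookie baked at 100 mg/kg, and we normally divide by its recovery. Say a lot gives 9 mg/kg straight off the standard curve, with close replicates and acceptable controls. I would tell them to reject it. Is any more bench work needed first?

This kit recovers only part of the ovalbumin in baked cookies, so correcting a reading moves it upward. The share falls from about four fifths at high levels to just over a third at traces. That matters when a raw reading is below the limit, because a factor from a concentrated reference can pass a failing lot.

Your 9 mg/kg is already more than twice the limit, and no low-level reference could rescue it. Have the shift record the raw reading, note that it exceeds 4 mg/kg before correction, and reject the lot.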